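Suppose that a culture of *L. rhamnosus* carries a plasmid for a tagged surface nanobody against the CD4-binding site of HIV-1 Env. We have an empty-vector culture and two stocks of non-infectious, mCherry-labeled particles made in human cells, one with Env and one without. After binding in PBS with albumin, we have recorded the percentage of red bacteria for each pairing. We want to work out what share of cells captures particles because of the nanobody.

Begin with the two ways a bacterium turns red. Let C be nanobody-dependent capture, A the natural adhesion of Env-bearing particles, and B that of Env-deleted particles. At low labeling, these are approximately additive.

| Particles | Display strain | Empty vector |
|---|---|---|
| Env-bearing | C + A | A |
| Env-deleted | B | B |

Subtracting the Env-deleted reading gives C + A − B, which equals C only if A equals B. However, B can be several times A, so this subtraction understates capture.

Deleting Env leaves producer-cell glycoproteins in the membrane, and these probably bind bacterial lectins. Albumin does not occupy those sites, but a soluble sugar can. It should therefore shrink B while leaving the nanobody free to bind. Subtracting across the top row then isolates C. The procedure follows from this reasoning.

1. Make PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL).
2. Equalize the stocks by p24 so that doses are comparable.
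3. Set up all four pairings with 3 × 10⁷ washed cells each, initially with and without sugar.
4. Try 2.5–20 µL of concentrated particles in a fixed final volume, and pick the dose that best separates capture from both backgrounds.
5. Incubate at 4°C for 4–5 hours, which is workable but not optimized.
6. Wash, fix in 4% formaldehyde, and measure. Two 1 mL washes in cold binding buffer are reasonable, though untested.
7. Check that B falls roughly four- to sixfold and is similar on both strains, while C + A barely moves. Titrate the sugar if B stays high.
8. Report all four readings and C. Always measure A, since it can rise with sugar.
9. Stain the tag separately, because perhaps only a third of cells display, which caps C.

The mechanism is inferred and the evidence narrow, so step 7 matters. Leave out the sugar for mannose-recognizing binders or when measuring total capture, including natural adhesion.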